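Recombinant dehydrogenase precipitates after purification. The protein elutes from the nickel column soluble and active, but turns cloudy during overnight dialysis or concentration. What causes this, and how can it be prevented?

The likeliest cause is a dialysis buffer with too little salt or a pH too near the protein's isoelectric point. Try 25 mM HEPES, 300 mM NaCl, 10% glycerol and 0.5 mM TCEP at pH 7.5, adjusting to stay at least one unit from the pI. The TCEP also prevents aggregation through cysteine oxidation.

Leached nickel is the next suspect, as it can bridge His tags once imidazole is removed. Add 1 mM EDTA to the fractions, unless your enzyme needs zinc or another metal, and use a desalting column straight after elution. Many dehydrogenases are also less stable without cofactor, so try 0.2–1 mM NAD+ or NADP+, as appropriate.

Centrifugal concentrators create very high protein concentrations at the membrane. Spin for five minutes at a time, mix between spins, and stop at 1–2 mg/mL if you only need it for assays.

To distinguish these causes, exchange small portions of fresh eluate into your current buffer alone and with extra salt, EDTA, TCEP or cofactor. The next morning, spin them and compare soluble protein and activity.

If nothing helps, try 50 mM each of arginine and glutamate, cleave the tag or switch to an MBP fusion. Your cloudy preparation may still be usable, so spin it, assay the supernatant and snap-freeze small aliquots.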